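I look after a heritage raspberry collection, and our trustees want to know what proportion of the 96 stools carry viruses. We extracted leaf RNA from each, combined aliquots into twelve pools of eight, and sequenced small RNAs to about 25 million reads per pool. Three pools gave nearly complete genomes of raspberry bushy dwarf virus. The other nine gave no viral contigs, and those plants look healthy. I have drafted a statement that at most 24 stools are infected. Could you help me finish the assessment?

Hold back that statement, because the other 72 stools have not been cleared. Viral small RNAs are made by the plant's silencing machinery, so their yield depends on its activity as well as on the amount of virus. A deep library can look negative with most or all of its plants infected. Your three strong pools therefore cannot tell you what would have been detectable in the other nine.

1. Preserve the remaining individual extracts. Your count will come from them.
2. List candidate viruses from all your contigs and from local raspberry records. Make sure your search database includes recently described regional viruses.
3. Map each library to each candidate, noting contigs, genome coverage and reads per million (mapped reads ÷ total reads × 1,000,000). A working flag is any two of a contig, over 200 reads per million and over 60% coverage. An unflagged pool may still be infected.
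4. Run RT-PCR for every candidate on all twelve pools, after checking the primers against your assemblies. Including the nine quiet pools is what could change your answer most.
5. Use positive and negative controls, and sequence the products, since raspberry sequences can give bands of the expected size. Re-extract surprising positives to check for contamination.
6. Test all eight stools in every RT-PCR-positive pool, whatever its library showed.
7. For each virus, report positives divided by plants tested, with a binomial interval if you generalize beyond these stools. State which plants were counted as negative through pooled RT-PCR alone.

Healthy foliage does not replace these tests, because infections can be symptomless. Evidence on how often sequencing misses infections is limited and may not transfer to raspberry, but your paired results will show how it performed here.

If the trustees need something now, describe the nine pools as "not detected by small RNA sequencing; number infected undetermined."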